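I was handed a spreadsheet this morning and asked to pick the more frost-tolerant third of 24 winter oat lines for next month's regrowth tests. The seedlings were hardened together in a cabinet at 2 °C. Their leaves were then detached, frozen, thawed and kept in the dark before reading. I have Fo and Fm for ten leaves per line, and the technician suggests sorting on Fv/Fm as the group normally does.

My first question is whether cabinet hardening is enough. I know it can mislead in winter wheat and triticale, where freshly hardened leaves are a poor guide to which plants survive. With those crops I would wait for weeks of outdoor frost, pick undamaged leaves in late winter, and make sure that reaction-center density, trapping and electron transport all ran opposite to dissipation across lines.

But these are oats. They are considerably less hardy, and in such cereals chamber hardening followed by Fv/Fm is a reasonable screen. I have no reason to hold up the job for a winter in the field, so I will follow the technician's suggestion.

I will compute Fv/Fm = (Fm − Fo)/Fm for every leaf, take each line's mean and standard error, and sort from highest to lowest. Higher values mean that more photosystem II function came through the freeze. The top eight go forward, with a note on any near ties. The regrowth tests already booked will show how well those plants themselves withstand freezing.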